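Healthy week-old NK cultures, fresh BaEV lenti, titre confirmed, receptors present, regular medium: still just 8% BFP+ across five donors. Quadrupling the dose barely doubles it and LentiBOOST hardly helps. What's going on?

Five donors failing alike suggests something in the shared conditions, and I'd suspect the medium first. I'd consider these causes, in this order:

1. The medium is too thin for efficient delivery. Thickening to about 3 centipoise can raise BaEV transduction of NK cells severalfold, perhaps by prolonging receptor contact, though it isn't widely validated. Use roughly 56 kDa methylcellulose, calibrating 0.1 to 0.8% dilutions by viscometer at 37°C. Aim for 3 centipoise in the final mixture, since thicker isn't better, and wash after 24 hours. Commercial enhancers add nothing on top.
2. Serum, particularly human serum, is inhibiting the vector, which a titre measured in different medium would miss. Wash the cells twice, transduce in serum-free medium with your usual cytokines, and restore serum after four to six hours. Heat inactivation removes complement activity but not every inhibitor.
3. Too little vector reaches the cells. RetroNectin and Vectofusin-1 are better established with BaEV than LentiBOOST is. Coat non-tissue-culture-treated wells with RetroNectin at 20 µg/mL and spin the vector on at 2,000 g for two hours in sealed carriers before adding cells. Alternatively, use Vectofusin-1 at 10 µg/mL, premixed with vector without serum.
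4. Antiviral sensing is limiting transduction after entry. Add BX795 at 2 to 6 µM from 30 minutes before exposure, wash it out after six hours, and check viability and killing afterwards.

One plate should separate these. Using two donors at your original dose, compare regular and serum-free medium, each with and without RetroNectin, against thickened medium alone, and add a BX795 arm to the serum-free RetroNectin condition. Include Jurkats at a nonsaturating dose in regular and serum-free media, since a drop in regular medium points to vector inhibition.

Read on days four and nine against mocks, because autofluorescence can hide dim BFP and carried-over protein can inflate early readings. If the best condition still falls short, sort the positives and expand them.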